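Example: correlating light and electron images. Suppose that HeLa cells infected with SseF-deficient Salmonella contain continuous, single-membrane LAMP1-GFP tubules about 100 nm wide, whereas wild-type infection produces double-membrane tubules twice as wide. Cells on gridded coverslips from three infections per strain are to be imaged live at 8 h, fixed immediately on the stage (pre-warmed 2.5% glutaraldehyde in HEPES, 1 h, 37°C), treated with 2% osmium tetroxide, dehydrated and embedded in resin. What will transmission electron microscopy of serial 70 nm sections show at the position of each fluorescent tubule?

The correlation depends on the tubules keeping their shape between the last live image and embedding. Thin endosomal tubules can break into vesicles during fixation, so could that happen here? It would require the membranes to keep remodelling while cross-linking lagged behind, which is mainly a problem with formaldehyde alone or with cells that cool before fixation. Here, warm 2.5% glutaraldehyde reaches a monolayer immediately and cross-links its proteins within roughly seconds to a minute. Osmium then stabilizes the lipids before dehydration. Fragmentation should be rare, and there is no reason for it to turn one membrane architecture into the other.

Section geometry determines how the preserved tubules look. A 100 nm tubule lying parallel to the coverslip will occupy about two or three 70 nm sections, and a 200 nm tubule about three or four. As either weaves through the section plane, it will appear as elongated, oval or round profiles, which join up when adjacent sections are aligned.

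At the position of each fluorescent tubule, the series will therefore show a continuous membrane tube following the path seen live. In cells infected with the SseF-deficient strain, it will be about 100 nm wide and bounded by a single membrane. In wild-type infections, it will be about 200 nm wide and bounded by two membranes, one nested inside the other.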